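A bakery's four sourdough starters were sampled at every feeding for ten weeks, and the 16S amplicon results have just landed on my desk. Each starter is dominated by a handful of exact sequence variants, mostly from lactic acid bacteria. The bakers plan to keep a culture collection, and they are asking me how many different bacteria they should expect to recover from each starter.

What would make two of these variants one bacterium? They would have to sit in the same genome, and lactic acid bacteria carry several 16S copies. My first thought is to test whether each ratio stays level with uncorrelated residuals. Yet two species that feed each other could pass, while real copies could fail as strains with different copy proportions trade places.

Correlation within a starter, in raw reads and in fractions, can therefore only give me candidates. The deciding work is to classify both sequences, align them to each other, and search whole genomes of both taxa and their neighbours. A database with one sequence per species would hide the very copies I need.

If one genome has both exactly, at different loci, and they track tightly, I count one bacterium, noting any drift as possible strain mixture. If each fits its own taxon and misses the other's genomes by far more than about 1%, I count two, however level the ratio. Otherwise I report a range.

I know of no error rate for these calls, so I will suggest sequencing the bakers' isolates to check them.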